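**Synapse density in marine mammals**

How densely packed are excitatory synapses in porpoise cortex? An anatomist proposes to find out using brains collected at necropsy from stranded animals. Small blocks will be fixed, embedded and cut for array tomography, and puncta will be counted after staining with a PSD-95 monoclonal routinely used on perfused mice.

A low count could reflect the antibody alone. Clone K28/43 labels surgical human cortex but, for unexplained reasons, fails in identically prepared autopsy cortex, where some sibling clones work. Porpoise tissue lies outside that evidence and needs its own check.

Stain it beside proven mouse sections with the routine clone, an independent PSD-95 antibody and anti-synapsin, seeking puncta that flank synapsin across adjacent sections. If both PSD-95 antibodies fail, examine preservation and processing. If only the routine clone fails, screen its siblings on porpoise sections. If they agree at synapses in both tissues, proceed with the routine clone.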